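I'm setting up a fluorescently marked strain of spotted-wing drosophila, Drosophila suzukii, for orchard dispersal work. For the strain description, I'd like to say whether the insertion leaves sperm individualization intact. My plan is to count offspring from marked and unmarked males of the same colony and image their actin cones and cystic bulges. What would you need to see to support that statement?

Offspring and fluorescence images don't show whether each spermatid ends up in its own membrane, cleared of excess cytoplasm. In melanogaster, a fertile line with coordinated cones and big bulges can have only around half its cysts normal. That comes from a single mutant, so its frequency, and whether suzukii behaves likewise, are unknown.

I would want electron micrographs of marked and unmarked males reared together. Start with at least two to three testes each. Males aged two to four days at 25°C work in melanogaster, but confirm in your unmarked flies that mature cysts are present, and establish their usual spermatid number.

Select centrally placed cysts with differentiated mitochondrial derivatives. Some will be unfinished and look faulty, so judge both strains alike. Keep one count for failed enclosure and another for retained cytoplasm, which can persist inside a complete membrane.

Without micrographs, describe only fertility and cones. If either count is clearly higher in marked males, report a defect. If neither is, publish the counts with the words "no large defect detected."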